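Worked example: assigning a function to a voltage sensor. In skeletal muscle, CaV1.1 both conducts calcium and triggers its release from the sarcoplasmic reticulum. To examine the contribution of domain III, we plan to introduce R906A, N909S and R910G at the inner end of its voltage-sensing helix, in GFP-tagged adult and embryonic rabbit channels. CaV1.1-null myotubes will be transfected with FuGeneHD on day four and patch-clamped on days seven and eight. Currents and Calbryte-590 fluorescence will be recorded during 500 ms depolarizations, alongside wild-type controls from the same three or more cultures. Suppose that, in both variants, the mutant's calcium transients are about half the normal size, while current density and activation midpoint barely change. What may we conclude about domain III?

I start with what the fluorescence means. Reading a calcium transient as voltage-driven release works well in adult-type skeletal muscle, because very little calcium enters through the channel. The adult variant meets that condition reasonably well, but the embryonic one conducts much more, so over 500 ms its signal includes influx. Could that explain the loss? Influx would have to fall substantially, yet the currents barely change, and the poorly conducting adult variant shows the same halving. If anything, unchanged influx would mask part of the embryonic release defect.

The method also relies on channels reaching junctions, which I can't take for granted in transfected myotubes. Halving release through poor delivery would require losing something like half the junctional channels. I would expect that to reduce current too, particularly in the adult variant, whose current is enhanced by contact with RyR1. Normal current density in both variants makes this unlikely, though imaging GFP clusters against RyR1 would be a simple confirmation.

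Then I ask which step the substitutions affect. The inner end of S4 carries gating charge, but it also adjoins the linker that passes movement onward. A smaller transient could reflect either altered sensor movement or weaker transmission of that movement to RyR1. Both remain plausible, and both give domain III a role in release.

I would conclude that the domain III voltage sensor contributes to excitation-contraction coupling in both splice variants, and that these residues matter much more for release than for channel opening. I would not conclude that it is the only sensor involved, that it supplies half the release, or that it has no role in gating current. To refine the mechanism, I would compare the voltage dependence of the transients with influx blocked and measure charge movement.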